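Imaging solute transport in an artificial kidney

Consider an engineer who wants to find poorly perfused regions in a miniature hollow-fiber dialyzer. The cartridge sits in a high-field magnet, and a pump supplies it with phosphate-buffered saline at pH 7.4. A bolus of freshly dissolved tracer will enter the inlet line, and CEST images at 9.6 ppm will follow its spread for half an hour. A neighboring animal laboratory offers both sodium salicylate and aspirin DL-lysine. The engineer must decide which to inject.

A silent precursor can outperform its detectable product when two conditions hold. The system must convert it quickly, and it must reach the target more effectively. Intravenous aspirin appears to meet both conditions in the mouse kidney. Esterases expose its phenolic proton within minutes, and its weaker binding to albumin may aid delivery, although that explanation remains unproven. In animals, it is therefore worth testing the precursor alongside the product.

The dialyzer, however, contains only polymer and buffered saline. No enzyme is available to activate aspirin, and no protein is present to hold salicylate back. Spontaneous hydrolysis converts very little aspirin in half an hour. The straightforward choice, sodium salicylate, is correct.

The engineer should record a B0 map, an unsaturated image M0 and several saturated baselines, then inject the salicylate while holding flow and temperature constant. Each saturated image Mz is converted to ST = 1 − Mz/M0, and the average baseline is subtracted. Regions that enhance later than their neighbors are candidates for poor perfusion.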